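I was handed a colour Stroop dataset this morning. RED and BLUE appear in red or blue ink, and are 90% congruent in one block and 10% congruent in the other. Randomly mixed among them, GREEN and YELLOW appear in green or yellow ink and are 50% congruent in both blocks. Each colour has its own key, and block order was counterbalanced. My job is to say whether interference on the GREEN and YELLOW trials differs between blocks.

Do I need each word's history? A word can retrieve its last response from several trials back, which mimics control when response matches favour congruent trials more in one block. But for GREEN and YELLOW, the match probability is one half on both trial types in both blocks. That imbalance is absent.

I'll fit the usual multilevel `cong * block_type` model to those trials and report the interaction with its interval. Findings on retrieval differ between labs, so anyone analysing RED and BLUE should check whether a response-match term changes their estimate.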